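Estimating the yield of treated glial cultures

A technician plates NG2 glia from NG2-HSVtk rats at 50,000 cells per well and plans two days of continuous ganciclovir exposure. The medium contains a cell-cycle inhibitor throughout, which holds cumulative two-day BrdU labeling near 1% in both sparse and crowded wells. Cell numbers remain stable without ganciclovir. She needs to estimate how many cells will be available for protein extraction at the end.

Ganciclovir mainly kills HSVtk-expressing cells that replicate their DNA during exposure. Before using a baseline division rate, ask whether the first deaths can raise it. In the adult rat hippocampus they apparently can. Surviving NG2 glia divide to fill vacancies, and continuous high-dose ventricular infusion can eliminate over 99% within two days.

In these wells, however, the inhibitor prevents division even when space is available. Losing a neighbor will not make another cell vulnerable, and the standard calculation is appropriate:

Expected survivors = starting number × (1 − fraction replicating DNA during exposure).

The estimate is 50,000 × 0.99, or about 49,500 cells per well. This loss is smaller than ordinary counting error, so the technician should plan her extraction around an essentially full yield.

Experience with HSVtk ablation varies among laboratories, and a few spare wells provide a useful check. Count viable cells after drug or vehicle treatment, confirm that BrdU labeling stays low, and include treated wild-type cells to detect toxicity unrelated to the transgene.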